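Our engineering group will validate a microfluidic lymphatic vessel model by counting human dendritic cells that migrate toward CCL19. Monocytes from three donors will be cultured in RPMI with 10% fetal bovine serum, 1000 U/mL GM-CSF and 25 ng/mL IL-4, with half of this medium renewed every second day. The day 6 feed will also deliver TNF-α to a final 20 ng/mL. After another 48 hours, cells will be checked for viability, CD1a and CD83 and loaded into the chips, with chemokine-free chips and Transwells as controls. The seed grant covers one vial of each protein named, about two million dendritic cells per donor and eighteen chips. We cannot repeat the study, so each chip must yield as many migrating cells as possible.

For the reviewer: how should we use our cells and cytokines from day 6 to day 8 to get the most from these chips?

The chips will count cells that respond to CCL19, which requires functional CCR7. Viability, CD1a and CD83 can all look satisfactory in cells that migrate poorly, and TNF-α alone is a fairly weak stimulus for migration. The Transwells would show that the cells were at fault, but if run alongside the chips they would show it too late.

The feature I would question is that the day 6 feed carries IL-4 into maturation. IL-4 is needed earlier to steer monocytes away from a macrophage fate, and by day 6 that job is largely done. It also suppresses the cells' production of prostaglandin E2, which helps maturing dendritic cells become responsive through CCR7. Keeping it therefore risks working against the very behaviour being measured. Simply omitting it from a half feed would leave much of it in the well, so removal requires a wash.

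Withdrawal could allow some drift toward adherent, macrophage-like cells, but I expect little over 48 hours with GM-CSF and TNF-α present, and the planned staining should reveal a substantial change. Washing will lose some cells, although two million per donor should leave room for six chips at typical microfluidic loads. More TNF-α would not be expected to relieve the suppression, and a full maturation cocktail needs proteins outside the budget.

I recommend collecting the cells on day 6, washing them gently, and replating them in fresh serum-containing medium with 1000 U/mL GM-CSF and 20 ng/mL TNF-α, without IL-4. I am moderately confident that this will improve migration, but cannot predict by how much. Because the study cannot be repeated, keep enough cells from each donor on the original schedule to load that donor's chips, up to half the culture. On day 8, run the planned Transwells first, testing small aliquots of both preparations with and without CCL19 for two to three hours. Then load whichever preparation gives more chemokine-dependent migration across donors, using four CCL19 chips and two chemokine-free chips per donor.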